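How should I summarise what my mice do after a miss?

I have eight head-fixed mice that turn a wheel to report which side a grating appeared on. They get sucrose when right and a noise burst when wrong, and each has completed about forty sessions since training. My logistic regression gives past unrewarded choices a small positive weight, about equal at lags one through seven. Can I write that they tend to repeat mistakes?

The natural first check is to trim session ends and refit, but that misses mid-session spells of ignoring the grating and turning one way. Those spells supply many errors and can make switching look like repeating. Your flat positive weights suggest this, and repetition rising over consecutive errors would too.

Make a GLM-HMM, which infers hidden choice strategies, your main analysis. Fit it with stimulus and bias inputs, then rerun your regression on trials with engaged probability above 0.8, preserving the original lags. Switching isn't guaranteed, so test it against identically processed, history-free simulations of state-changing mice.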